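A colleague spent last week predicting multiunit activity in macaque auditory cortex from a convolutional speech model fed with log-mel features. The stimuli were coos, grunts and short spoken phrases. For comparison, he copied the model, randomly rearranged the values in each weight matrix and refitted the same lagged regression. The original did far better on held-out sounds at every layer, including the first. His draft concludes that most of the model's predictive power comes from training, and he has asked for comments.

Shuffling is a common control because it preserves the weight distribution, but it can discard input information that an untrained network would keep, making training look too valuable. The large gap at the very first layer is reason to check.

He should rebuild the model with default initialization under several seeds, with identical fixed preprocessing and no trained weights or normalization statistics. He should then fit his regression, lags unchanged, to the log-mel features alone. A sound control's early layers will come close to that score. If either control falls well short, he should look for saturated or silent units.

The draft should report trained minus re-initialized as the training benefit, together with a spectrogram baseline chosen on validation data from at least a cochleagram and log-mel. The rest of his original gap, re-initialized minus shuffled, belongs to his choice of control.

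Direct evidence for this penalty is narrow, and it varies with the stimuli, so he should measure it for calls and phrases separately. Should both controls score alike, his conclusion stands.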